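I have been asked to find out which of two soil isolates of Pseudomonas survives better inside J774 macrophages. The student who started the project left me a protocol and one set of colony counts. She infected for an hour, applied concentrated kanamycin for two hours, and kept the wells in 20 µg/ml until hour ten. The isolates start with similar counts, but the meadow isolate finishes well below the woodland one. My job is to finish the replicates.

Before repeating this, I need to think about those last seven hours. Macrophages drink in medium, so kanamycin can reach the bacteria inside, even at a dose that barely kills in medium alone. If the meadow isolate is more sensitive, that could explain the whole gap. Replication would simply repeat the bias.

The essential change is to remove the drug after the kill. I will run killing curves in culture medium and take the lowest dose that eliminates both isolates within two hours. After an hour's infection at about one bacterium per cell, I will wash three times and apply that dose for two hours. Then I will give three warm, drug-free washes and plate the baseline lysates. The other wells get medium with no antibiotics, so our usual penicillin and streptomycin stay out too.

To catch regrowth outside the cells, I will plate supernatants after washing, midway and at hour ten. Provided those counts per well stay small beside the lysate counts, I can compare final divided by baseline counts. If her gap vanishes, I will not report it as a survival difference.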